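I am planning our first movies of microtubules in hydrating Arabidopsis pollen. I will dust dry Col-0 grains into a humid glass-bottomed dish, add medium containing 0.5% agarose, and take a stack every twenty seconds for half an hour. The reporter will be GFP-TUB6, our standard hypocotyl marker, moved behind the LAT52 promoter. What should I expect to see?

Your plan carries a fluorescent subunit from one cell type into a very different one. A promoter can ensure that the protein is made there, but the picture depends on what fraction ends up in filaments. If that fraction is small, free molecules drown out the structure.

So you may well see half an hour of featureless green, and miss the whole assembly process. In Arabidopsis grains, tubulin fusions can stay diffuse despite arrays being present, and LAT52-driven GFP-TUB6 reportedly fails to show microtubules even in pollen tubes. Even pollen isoforms under native promoters in their own mutants can fail, as can EB1 fusions. Limited incorporation or a large soluble pool might explain the tubulin problem, but neither is established. Reports from different groups are mixed, so compare a few live grains with antibody-stained ones.

I would build LAT52::mCherry-MBD, placing the fluorophore at the N-terminus of the MAP4 microtubule-binding domain. Pick a moderate expresser with filaments in grains and tubes, and make it homozygous. Confirm that it germinates, grows and sets seed normally, with no more bundling than anti-β-tubulin shows in wild type. With that line, expect diffuse signal while the grain is dry, then faint microtubules around the vegetative nucleus and sperm cells within one to two minutes of wetting, and later a central cage.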